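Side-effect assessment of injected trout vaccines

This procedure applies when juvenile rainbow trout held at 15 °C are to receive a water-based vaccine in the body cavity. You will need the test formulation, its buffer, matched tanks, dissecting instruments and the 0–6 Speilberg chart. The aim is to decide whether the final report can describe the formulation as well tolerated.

1. Schedule an early and a late examination. Three and ten weeks are workable. With Aeromonas salmonicida bacterin plus CpG adjuvant, most trout have fluid-distended abdomens at three weeks, but the swelling disappears by ten.
2. Include uninjected and buffer-injected fish on both dates, because buffer alone gives occasional pigment spots by week ten.
3. Hide group identities from the examiner, so that expectations cannot shape the grades.
4. Assign the Speilberg score as your adhesion measure. It cannot settle tolerance alone, since it omits fluid and mentions pigment only at grades 5–6.
5. Give pigment and adhesions their own grades, from 0 (none) to 3 (extensive). Inspect the fat under the injection site, where the plain bacterin commonly leaves single spots at three weeks without adhesions.
6. Enter distension and abdominal fluid separately, because none of those grades captures them.
7. Compare vaccinated fish with buffer controls, since the frequency of these reactions with other formulations isn't established. If vaccinated fish have extra pigment or fluid, report a reaction, however low their Speilberg scores.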